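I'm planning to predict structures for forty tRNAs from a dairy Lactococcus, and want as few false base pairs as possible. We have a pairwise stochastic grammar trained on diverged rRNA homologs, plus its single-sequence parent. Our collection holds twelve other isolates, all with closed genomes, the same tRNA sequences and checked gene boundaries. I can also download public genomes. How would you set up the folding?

Start by asking whether your inputs resemble those from which the predictor learned. When they differ in something it relies on, it makes the new cases look like the familiar ones. Neuroscientists meet this when they use adult landmarks in young rats: they predict that slow brain waves reverse polarity near the cortical surface, whereas immature circuits put the reversal much deeper.

Your grammar learned from sequences with plenty of substitutions, where a position that stayed the same was probably a useful hint of pairing. Between your isolates, everything stays the same. Using them as partners would invite false pairs in loops, exactly what you want to avoid.

An identical partner can therefore be worse than none. Expect the same recovery of true pairs as with single-sequence folding, but a positive predictive value (the percentage of predicted pairs that are real) perhaps 7–10 points lower. That figure comes from just one model. Search the public genomes for a homolog of each tRNA at 55–80% identity, and fold the two together. Where you find only identical copies, use the single-sequence grammar. Confirm the choice on some known tRNA structures, reporting recovery and positive predictive value separately.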